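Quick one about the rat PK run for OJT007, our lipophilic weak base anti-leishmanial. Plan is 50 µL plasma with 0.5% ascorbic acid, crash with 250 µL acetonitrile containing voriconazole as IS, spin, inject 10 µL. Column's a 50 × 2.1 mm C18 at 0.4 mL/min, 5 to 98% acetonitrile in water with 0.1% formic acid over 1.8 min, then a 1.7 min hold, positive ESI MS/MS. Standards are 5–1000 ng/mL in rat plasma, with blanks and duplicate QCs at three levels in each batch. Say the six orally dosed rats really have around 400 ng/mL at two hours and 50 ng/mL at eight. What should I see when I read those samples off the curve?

An acetonitrile crash with a fast C18 gradient was built for small, drug-like molecules in plasma. It relies on the compound being released from protein, staying dissolved, retaining on the column and ionising well. Your lipophilic weak base fits: five volumes of acetonitrile should release and dissolve it, and formic acid favours protonation. The method also assumes stability, and your ascorbate guards against oxidation, provided the standards and QCs get it too.

The main thing I'd consider is phospholipids, which survive the crash and can suppress a late-eluting compound without affecting voriconazole equally. However, your standards are also in rat plasma, so shared suppression is built into the curve. The dosed rats' plasma would have to shift the response by more than about 15% relative to that pool to matter. That is unlikely with under 2 µL of plasma per injection and a long organic hold limiting build-up.

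Injecting 10 µL of roughly 83% acetonitrile into a 5% starting mobile phase could also distort the peak. But that is only around a tenth of the column's liquid volume, a lipophilic compound should refocus, and any modest broadening affects standards equally.

You should read about 400 ng/mL at two hours and 50 ng/mL at eight, generally within 15% analytically, with individual rats scattering more widely. Both sit comfortably inside your curve, and you need no correction for the crash dilution because the standards go through it too.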